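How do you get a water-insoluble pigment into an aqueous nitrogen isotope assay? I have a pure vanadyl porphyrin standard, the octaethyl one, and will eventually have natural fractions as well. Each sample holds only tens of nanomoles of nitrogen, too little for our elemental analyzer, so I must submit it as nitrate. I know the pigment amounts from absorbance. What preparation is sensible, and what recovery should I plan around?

Best answer: For that standard, plan around essentially full recovery, provided your oxidant contains enough base. Use 0.5 M sodium hydroxide with 0.05 M recrystallized potassium persulfate.

You may read that porphyrins are too stable or insoluble for persulfate unless first broken up with ultraviolet light. Look at the recipe behind any such claim. Persulfate generates acid as it breaks down, enough here to neutralize roughly 0.1 M hydroxide, and a shortage of base is the leading, though unconfirmed, explanation for disappointing yields. Carrying those yields over to the stronger reagent will make you load far too much.

Take one mole of pigment for every four moles of nitrate wanted. Evaporate it completely in a combusted vial, add around 1 mL of reagent, close firmly, and autoclave at 120°C for 55 minutes. Confirm recovery by chemiluminescence against a full procedural blank.

Support for skipping the lamp extends only to pure standards. For natural fractions, other metals or heavy organic loads, keep a six-hour irradiation in dichloromethane until untreated splits give the same yield and δ15N.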